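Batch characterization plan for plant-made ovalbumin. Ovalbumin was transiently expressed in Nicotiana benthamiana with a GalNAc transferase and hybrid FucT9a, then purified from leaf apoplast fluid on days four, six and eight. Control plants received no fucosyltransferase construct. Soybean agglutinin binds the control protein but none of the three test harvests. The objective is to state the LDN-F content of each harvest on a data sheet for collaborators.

Content will be estimated by mass spectrometry. Lectin loss cannot supply it, because FucT9a can yield substantial fucosylated terminal GlcNAc, which lacks GalNAc and is as invisible to the lectin as LDN-F.

1. All harvests and controls will be blotted with anti-LDN-F for a qualitative ranking.
2. Glycans released by PNGase A will be labeled with anthranilic acid and measured in negative mode, before and after joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion.
3. Resistant peaks at m/z 1860 and 1657 will be assigned to single LDN-F and fucosylated GlcNAc respectively, on cores bearing xylose and fucose. These will never be pooled. Signal at 1714 will count as LDN-F only if it resists digestion.
4. Each share will equal peak intensity divided by summed glycan intensity after digestion. Acceptance requires complete removal of control antennae and agreement with the blot ranking.

The data sheet will give both shares as approximate and note that fucosylated GlcNAc may engage fucose-recognizing receptors. Prior evidence is limited to one carrier, so no ratio will be assumed for any harvest lacking spectra.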